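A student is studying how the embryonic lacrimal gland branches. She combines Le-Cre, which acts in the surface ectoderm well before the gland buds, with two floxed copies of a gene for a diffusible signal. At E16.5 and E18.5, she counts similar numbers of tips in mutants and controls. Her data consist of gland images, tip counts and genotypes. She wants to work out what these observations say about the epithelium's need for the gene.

Begin with what Cre leaves behind. Let n be the fraction of epithelial cells that lose both copies and h the fraction that lose one. The deleted allele fraction is p = n + h/2, so n cannot exceed p. Since n + h ≤ 1, it also follows that n ≥ 2p − 1. Therefore,

max(0, 2p − 1) ≤ n ≤ p.

At p = 0.75, a quarter to a half of the cells retain the gene and may supply the rest. Normal branching can thus arise whether or not the epithelium needs it. Early onset does not fix p, which depends on both driver and allele, so a later driver could reveal a defect.

She should measure p in sorted gland epithelium during branching, then repeat with an independent driver and Cre-only controls, scoring branches formed after its onset. Evidence across labs is mixed, so she must check her own cross.

Until she demonstrates near-complete loss, she should report that no defect was detected in this genotype at these stages and that an epithelial requirement is not excluded.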